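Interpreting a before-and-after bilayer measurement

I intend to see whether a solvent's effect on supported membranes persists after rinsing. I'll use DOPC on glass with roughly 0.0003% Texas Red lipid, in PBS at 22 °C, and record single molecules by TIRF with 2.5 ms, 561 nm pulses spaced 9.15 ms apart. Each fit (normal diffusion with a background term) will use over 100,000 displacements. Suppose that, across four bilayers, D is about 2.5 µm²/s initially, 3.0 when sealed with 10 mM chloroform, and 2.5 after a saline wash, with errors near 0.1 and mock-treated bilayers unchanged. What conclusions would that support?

My readout is the distance molecules move between pulses, so I ask whether it could grow with no change in mobility. At 2.5 µm²/s, the mean squared displacement over 9.15 ms is about 0.092 µm², rising to 0.110 at 3.0.

Chloroform might dim Texas Red and worsen localisation, which adds four times the positional variance to that figure. To supply the extra 0.018 µm², an error of roughly 30 nm would have to become about 75 nm, requiring a severalfold loss of photons. That is implausible for a rhodamine headgroup label at this dose and would be obvious in the images. Modest detection changes would mostly alter the number of pairs and chance matches, which the background term absorbs.

Could sealing or warming be responsible? The unchanged mocks argue against both. Without a real solvent effect, I would expect about 2.5 throughout, and the rise is several times the error.

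I would conclude that chloroform reversibly increases lipid lateral diffusion by about 20%, consistent with looser packing. No effect on diffusion persists after rinsing, within a resolution of roughly 0.1 to 0.2 µm²/s. That establishes recovery of mobility, without proving that every trace of solvent has gone.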